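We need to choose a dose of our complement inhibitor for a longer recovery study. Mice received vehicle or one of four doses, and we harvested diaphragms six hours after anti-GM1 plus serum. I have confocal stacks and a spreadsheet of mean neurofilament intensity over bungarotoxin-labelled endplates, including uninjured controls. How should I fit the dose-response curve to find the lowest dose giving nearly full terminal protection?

Your six-hour harvest after anti-GM1 matters, because injured terminals can still hold brightly stained neurofilament fragments. Intensity could therefore flatten the curve and make an inadequate dose look sufficient.

Rescore the stacks blind before fitting anything. Using bungarotoxin to choose at least 100 endplates per animal, sort their terminals into continuous, fragmented and absent. Calculate 100 × continuous / total for each mouse, treating every fragmented terminal as damaged. Fit a sigmoid dose-response curve to those values, then choose the lowest dose that approaches the uninjured level.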